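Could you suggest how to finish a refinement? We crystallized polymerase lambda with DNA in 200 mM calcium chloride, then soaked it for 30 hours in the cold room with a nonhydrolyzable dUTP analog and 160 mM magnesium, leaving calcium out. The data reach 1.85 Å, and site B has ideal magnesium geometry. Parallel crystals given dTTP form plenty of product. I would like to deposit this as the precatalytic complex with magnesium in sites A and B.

The usual approach infers magnesium at A from site B and turnover, but B can exchange alone, and accumulated product shows only that catalysis happened sometime. Your site A could still be around three-quarters calcium.

Before depositing, place both ions there, with calcium at 0.7 and magnesium at 0.3. Refine their occupancies, totaling no more than one, while matching B-factors to the surrounding oxygens. Evidence for that ratio is slim, so try other starts and calculate an anomalous map. If you need pure magnesium, grow crystals without calcium or verify exchange directly.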